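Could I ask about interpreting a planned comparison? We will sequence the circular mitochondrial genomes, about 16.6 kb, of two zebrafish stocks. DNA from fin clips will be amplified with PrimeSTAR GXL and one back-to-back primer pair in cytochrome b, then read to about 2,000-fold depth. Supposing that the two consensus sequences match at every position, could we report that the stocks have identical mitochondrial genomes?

Not quite, because part of both sequences would come from the same two tubes of oligo. Primers tolerate some mismatches and then replace the bases beneath them, making different templates look alike. Your stocks could differ within about 50 bases of cytochrome b and still match perfectly at any depth. You could claim identity only outside those sites.

There may be a way to cover them in one reaction. On circles of 8-11 kb, GXL with closely spaced inward-facing primers gives the expected short fragment and also the entire circle plus that overlap. The long product forms only slightly less efficiently than with outward primers, and includes an internal copy of each binding site. Your genome is larger than those tested, and with the mechanism unknown I can't promise that it will behave likewise.

Try a facing pair with 5′ ends 130 bp apart on one sample, keeping your present pair as the control. Look for a band near 16.7 kb on 0.7% agarose, titrating template and lengthening the extension if necessary. If it appears, purify it from both stocks and call the primer sites from reads extending past each primer's 5′ end. If it doesn't, keep your original design and sequence a separate short amplicon spanning both of its primer sites.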